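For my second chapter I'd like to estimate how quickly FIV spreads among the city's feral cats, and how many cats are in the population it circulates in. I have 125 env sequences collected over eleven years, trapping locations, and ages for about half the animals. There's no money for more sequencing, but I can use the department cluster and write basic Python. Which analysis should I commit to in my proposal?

Commit to a serially sampled birth-death skyline analysis in BEAST2 to estimate the rate of spread, and get the number of cats from field data. A birth-death SIR model appears to offer both, but it infers population size from the depletion of susceptibles. FIV is usually endemic and births keep replacing susceptible cats, so that estimate would largely reflect your prior.

I would propose these steps:

- Screen for recombination with GARD or RDP, separate the subtypes, and build an IQ-TREE phylogeny with GenBank references to identify local clades.
- Check temporal signal with TempEst, then date randomisation or BETS. Do this before submitting, because FIV evolves slowly enough that eleven years may be marginal.
- Estimate the reproduction number over three or four intervals, with a constant-rate model for comparison. Use an informative prior of a few years for the infectious period, based on local survival, since infection is lifelong. Set sampling to zero before your first sample.
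- Run three chains, starting at 50 to 100 million steps, aim for ESS above 200, and repeat under different priors. Fitting about twenty simulated datasets will show what precision you can promise.

Expect a reproduction number near one if infection is stable, and also report transmissions per infected cat per year, which answers "how quickly" more directly.

For population size, use mark-resight surveys or trap-neuter-return records. Ear-tipped cats provide a ready marked population if you can estimate how many are still alive. Failing that, dividing the model's implied number of infected cats by local prevalence gives a rough, exploratory figure.

Use the trapping locations to test whether lineages cluster by colony, which tells you whether the city behaves as one population. Ask for records of cats that tested negative too. With their ages, you can fit a catalytic model of prevalence by age in a few lines of Python, giving an independent infection rate and a chapter that survives a weak molecular clock.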